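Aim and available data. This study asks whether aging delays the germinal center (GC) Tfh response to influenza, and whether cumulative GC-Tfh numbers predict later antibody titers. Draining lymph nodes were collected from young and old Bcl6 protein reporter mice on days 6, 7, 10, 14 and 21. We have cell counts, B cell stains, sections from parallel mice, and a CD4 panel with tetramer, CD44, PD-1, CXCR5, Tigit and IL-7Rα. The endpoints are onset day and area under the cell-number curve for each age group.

Rationale. Both endpoints depend on which cells count as GC-Tfh. PD-1^hi CXCR5^hi Bcl6-positive cells appear by days 6–7, ahead of GCs, with only intermediate Bcl6. Counting them would advance onset, inflate the area and possibly conceal a delay in old mice. We expect Bcl6 within this gate to rise steeply toward day 14, because dendritic cell priming induces a moderate amount and the maximum requires B cells.

1. GC status will be determined for every age and day from GC B cell counts and GL7+ IgD-negative areas.
2. Tetramer-positive CD44^hi CD4+ cells will be partitioned into CXCR5-negative, intermediate and high gates using one template.
3. Reporter mean fluorescence intensity (MFI) will be extracted for each gate and for naive cells. Percent positive will not be used for staging, since both stages are positive.
4. Each mouse will receive an index, (high-gate MFI − naive MFI) / (intermediate-gate MFI − naive MFI). We anticipate about 1 before GCs and well above 1 at their peak. Raw MFIs will accompany it, because age or time could alter the denominator.
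5. High-gate cells will enter the endpoints only where GCs are present and Bcl6 clearly exceeds the intermediate level. Their frequency will be checked against GC B cell kinetics before any comparison with titers.
6. From day 14, the intermediate gate will be divided into Tigit+ IL-7Rα-negative cells, which lean toward GC-Tfh, and Tigit-negative IL-7Rα+ cells, which lean toward memory. We will check that Bcl6 ascends from Tigit-negative to Tigit+ to GC-Tfh. Around day 7, Tigit is too widely expressed to help.

Limits. Laboratories have not all seen this pattern, so we will first confirm the rise and estimate its size in young mice. Bcl6 may fall as GCs wane. These population comparisons cannot establish that individual early cells become GC-Tfh.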